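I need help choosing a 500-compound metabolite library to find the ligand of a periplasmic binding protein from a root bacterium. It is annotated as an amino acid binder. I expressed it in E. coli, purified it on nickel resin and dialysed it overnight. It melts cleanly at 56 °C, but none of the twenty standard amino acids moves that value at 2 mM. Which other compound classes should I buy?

Hold the order, because amino acids are not excluded. Your protein may still carry ligand from E. coli, which rebinds during a single dialysis. Such preparations can stay flat with their true ligand at millimolar concentration, yet shift by about 10 °C once stripped. Equilibrium theory says excess ligand should stabilise them anyway, but do not rely on that.

Dialyse against four successive buffer changes with strong stirring, then repeat the same twenty amino acids. If nothing responds, unfold in 6 M guanidine hydrochloride, refold and retest. Buy new classes only if that also fails.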